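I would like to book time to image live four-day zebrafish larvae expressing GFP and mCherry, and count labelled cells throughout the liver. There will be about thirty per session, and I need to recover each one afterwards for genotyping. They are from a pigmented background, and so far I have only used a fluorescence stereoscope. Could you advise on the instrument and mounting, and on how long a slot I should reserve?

I would book a confocal with 488 and 561 nm lasers, and reserve four hours for thirty larvae. A stereoscope cannot resolve cells through the liver. A spinning disk is quicker if available, while two-photon is better if the deepest cells prove too dim. Light-sheet mounting is usually slower for this many recoverable fish.

First book a two-hour assisted trial with a few spare larvae, to check depth and timing.

1. Suppress pigment with 0.003% PTU from about 24 hours, changed daily, if your protocol allows. Treat controls identically, since PTU can affect development. If it is unsuitable, test whether you can image around the melanophores.
2. Anaesthetise in buffered tricaine at about 160 mg/L, and embed in 0.8 to 1% low-melting agarose, cooled to about 35 °C, in glass-bottomed dishes. Cover with medium containing tricaine.
3. Position each larva with its left side towards the objective, which means left side down against the glass on an inverted microscope. A slight ventral tilt helps reveal the rest of the liver. Mount six to ten per dish in numbered drops, preparing batches as you go.
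4. Use a 20x or 25x objective, ideally water immersion. Start with 1024 by 1024 pixels, a pinhole of one Airy unit and 2 µm steps through roughly 100 to 150 µm. Acquire the colours sequentially by line, and save the stage positions.
5. Free each larva gently with fine forceps and transfer it to fresh medium in a matching numbered well of a 24-well plate. Use the same number in the filename.

Allow about five to seven minutes per larva, plus setup, with another half hour for recovery afterwards. Mix the clutches or treatment groups across the session, as the liver is growing quickly at this age.

During the trial, try counting one stack in Fiji or Imaris. Touching cells with cytoplasmic labels can be hard to separate, in which case you may need a nuclear marker or labelled volume as your measure.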